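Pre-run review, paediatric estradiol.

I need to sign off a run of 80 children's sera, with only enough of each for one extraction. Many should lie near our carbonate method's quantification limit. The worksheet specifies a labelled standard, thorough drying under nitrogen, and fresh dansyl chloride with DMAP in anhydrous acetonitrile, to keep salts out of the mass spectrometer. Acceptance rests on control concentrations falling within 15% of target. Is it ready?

Hydrolysed reagent would be the usual fear, but everything here is fresh and dry.

The weak point is an altered reaction judged only by ratios. When a change cuts the yield, analyte and standard shrink together, so controls can pass while the lowest samples become unmeasurable.

DMAP is that change. I should expect about 70% of the carbonate signal, and a limit roughly 1.4 times higher, with no serum left for repeats. Pyridine-3-sulfonyl chloride would be worse, at about 40%. DMAP's success with an activated aryl fluoride is no reassurance, because bases must be picked reagent by reagent.

I won't sign yet. I'll specify quinuclidine free base in acetonitrile, which matches carbonate for this reaction, starting at 60 °C for 15 minutes. On spiked pooled serum, I'll look for absolute areas near 100% of a carbonate set, both desalted identically, and confirm the quantification limit before thawing any child's sample.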